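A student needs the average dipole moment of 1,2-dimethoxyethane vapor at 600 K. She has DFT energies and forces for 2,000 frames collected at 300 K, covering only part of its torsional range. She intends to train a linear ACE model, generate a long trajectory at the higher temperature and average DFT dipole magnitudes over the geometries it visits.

Question 1. Why could subtracting the mean training energy corrupt her average dipole?

Answer. The average depends on which geometries the model populates. Because ACE interaction terms go to zero when atoms separate, a one-body term based on the mean says that free atoms are as stable as the molecule. The fitted coefficients change accordingly, and an unsampled torsional barrier can become a hollow that traps the trajectory. Isolated-atom references require a deep binding well, which is probably why they tend to make the energy climb outside the data.

Question 2. How should she build the potential?

Answer. She first computes each element's isolated-atom energy E0(Z), using its ground spin state and her existing DFT settings. With N_Z atoms of each element, her targets are E_total − Σ N_Z E0(Z), typically several eV below zero per atom. She holds the one-body terms at E0 and fits energies together with forces, never recentering or freeing an intercept. If her program does the subtraction, she supplies raw energies.

She gives the many-body basis an inner cutoff and adds a low-degree pair basis for repulsion. She then finds coefficients c minimizing ‖Ψc − t‖² + λ‖Γc‖², where Ψ and t are the weighted design matrix and targets. Γ is diagonal, with entries Σ(n^p + l^p) over radial and angular indices.

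Question 3. What would justify trusting the hot trajectory?

Answer. Test error alone would not, since it mildly rewards mean-centering. She should choose λ and p using extended DFT torsion and stretch scans as well as validation errors, tolerating somewhat poorer forces to eliminate artificial minima. She then checks unused scans and recalculates snapshots from her own 600 K run. This matters because the reference's benefit for hot dynamics is only inferred from sparse scan evidence. Force errors may still double or worse, and adding hotter training frames should help.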